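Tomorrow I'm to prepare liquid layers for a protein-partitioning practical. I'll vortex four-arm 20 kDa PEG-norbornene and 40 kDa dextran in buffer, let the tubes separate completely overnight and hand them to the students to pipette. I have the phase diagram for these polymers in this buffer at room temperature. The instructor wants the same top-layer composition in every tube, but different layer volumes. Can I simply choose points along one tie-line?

Endpoints would mislead me if I were predicting the polymer content of microgel pellets cured just after vortexing, where overall PEG is the guide. These tubes stay liquid and reach equilibrium, which is exactly what tie-lines describe.

Points along one line will therefore share their layer compositions. The bottom-to-top volume ratio is [(Pt − P)/(P − Pb)] × (1.0/1.1), where P, Pt and Pb are the overall, top and bottom PEG concentrations, and the last factor is the assumed density ratio. I'll choose points with convenient volumes and make up the tubes.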